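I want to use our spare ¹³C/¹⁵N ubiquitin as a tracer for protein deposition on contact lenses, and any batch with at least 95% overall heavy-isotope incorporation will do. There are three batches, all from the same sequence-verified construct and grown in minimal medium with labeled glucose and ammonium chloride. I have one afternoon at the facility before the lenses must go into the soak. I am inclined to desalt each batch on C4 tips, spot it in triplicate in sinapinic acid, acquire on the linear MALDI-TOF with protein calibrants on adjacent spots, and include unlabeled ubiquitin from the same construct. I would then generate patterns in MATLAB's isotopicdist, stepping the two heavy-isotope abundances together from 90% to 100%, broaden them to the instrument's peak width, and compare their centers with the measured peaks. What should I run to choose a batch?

Ubiquitin has about 378 carbons and 105 nitrogens, so complete labeling adds roughly 480 Da to its 8,565 Da. Each percentage point is worth about 4.8 Da, putting my cutoff about 24 Da below the fully labeled mass. With adjacent calibrants I expect to locate the center within a few daltons, so I don't need resolved isotopes.

Different combinations of carbon and nitrogen enrichment can give the same center, and stepping them together won't distinguish those. However, each heavy atom adds almost exactly one dalton, so the shift counts heavy atoms whichever element supplies them. Overall incorporation is all I have specified, and a digest or high-resolution run to separate the two would not change my choice.

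Extra mass from something other than label is the more relevant risk. Methionine oxidation adds 16 Da and sodium adds 22 Da, enough to make a batch at 92% look acceptable. To fool me cleanly, though, most of the protein would have to be modified. Partial modification should give a shoulder or a peak wider than my simulated pattern, desalting should remove most sodium, and the unlabeled protein will show what the preparation itself adds. It can't exclude wholesale oxidation of one stored batch, but I have no reason to suspect that. Sinapinic acid adducts sit over 200 Da higher, clear of the main peak, and the shared, verified construct makes a sequence difference unlikely. A poorly labeled subpopulation should appear as a low-mass tail or separate peak in the same spectra.

I'll run the linear MALDI as planned and take the batch with the highest incorporation and a clean peak, provided it clears 95% by more than the scatter among its triplicates and the mass error on the unlabeled control. That should fit comfortably into the afternoon and get the lenses into the soak on time.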